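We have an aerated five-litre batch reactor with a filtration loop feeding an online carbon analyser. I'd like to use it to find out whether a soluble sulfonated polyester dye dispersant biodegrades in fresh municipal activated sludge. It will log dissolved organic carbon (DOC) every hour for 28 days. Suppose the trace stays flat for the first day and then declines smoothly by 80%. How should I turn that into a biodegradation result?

Each point on your trace is the carbon that gets through the filter. It falls when carbon is respired, and it falls just the same when carbon sticks to solids, precipitates or enters cells unoxidized. Hourly readings cannot separate these, and a flat start rules out only early losses. In activated sludge, a soluble sulfonated polyester can show little initial adsorption and over 70% removal while oxygen uptake indicates only about a third biodegraded.

Move the deciding test into sealed pressure-sensor bottles with NaOH traps, so that one set gives you both oxygen uptake and DOC.

Prepare the sludge by aerating it overnight and washing it three times by centrifugation (6,000 RCF, 15 minutes). Make it up in pH 7.2 mineral medium at 100–500 mg/L solids, preferably near 100 to hold down the blank. Add dispersant at 2.5–4 mg solids per mg DOC. The headspace must hold enough oxygen for the dispersant plus 1–1.3 mg per mg solids.

Run duplicates with blanks, a reference and toxicity controls for 28 days, in darkness at 22–25 °C. For initial and final DOC, centrifuge samples (6,400 RCF, 15 minutes) and filter them at 0.45 μm.

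For the run to count, you need at least 60% reference degradation within 14 days, blanks no higher than 150 mg O₂/L, and replicate relative standard deviation within 20%. You also need a final pH of 6.0–8.5 and satisfactory leak and sulfite checks.

Divide blank-corrected oxygen uptake by the dispersant's theoretical or measured chemical oxygen demand. When a low value accompanies high DOC loss, verify that oxygen did not run short and record the excess as removal without demonstrated mineralization. Label the reactor trace "80% DOC removal", and call the dispersant biodegradable only when uptake in the bottles reaches 60%.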